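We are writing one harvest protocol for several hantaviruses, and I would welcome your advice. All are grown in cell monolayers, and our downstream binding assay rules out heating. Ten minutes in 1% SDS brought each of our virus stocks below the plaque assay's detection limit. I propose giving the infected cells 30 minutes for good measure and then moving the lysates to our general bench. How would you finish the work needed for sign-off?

A quick sign-off would label potentially infectious lysates as safe. Tripling the time provides no assured margin, because hantavirus in cell monolayers can survive 30 minutes of unheated 1% SDS. Your stock results establish a reduction of at least log10(control titre / detection limit), for free virus only.

Make 0.5% NP-40 for 30 minutes your candidate. It denatures less but appears to inactivate these cultures better. Do not swap in Triton X-100 or 8 M urea, since either can leave survivors. NP-40 has not been widely confirmed, so run this plan for each virus.

1. Expose replicate infected monolayers to the final formulation, pairing your largest cell count with your smallest volume.
2. Dilute and concentrate twice through 100-kDa filters, handling saline-treated infected cells alongside.
3. Add a trace of virus to processed uninfected lysate. Unless this and the saline control both grow, negatives are uninterpretable.
4. Incubate the retentates with fresh cells for a minimum of 7–9 days, ideally passaging further.
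5. Assay supernatants for plaques by immunostaining, since infected cultures can look healthy.

Abandon the treatment if even one replicate yields virus. Otherwise, obtain biosafety authorisation before moving anything.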